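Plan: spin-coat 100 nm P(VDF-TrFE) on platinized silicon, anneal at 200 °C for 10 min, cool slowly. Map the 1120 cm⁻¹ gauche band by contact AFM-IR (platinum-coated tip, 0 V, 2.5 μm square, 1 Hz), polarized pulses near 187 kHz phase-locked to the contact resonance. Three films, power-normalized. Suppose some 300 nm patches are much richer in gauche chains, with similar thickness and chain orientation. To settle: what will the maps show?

Let's follow the signal from the chains outward. Annealing melts the film and slow cooling recrystallizes it, so we map the conformations left afterwards. At 0 V we aren't applying a field to switch them. Light then arrives, and most reflects off the platinum, which also shields the silicon and any oxide beneath. Some is absorbed at 1120 cm⁻¹, more where gauche chains are plentiful. Neighbouring bands add background, but similar thickness and orientation keep that fairly even.

The absorbed energy becomes heat. Could it spread sideways and erase the patches? It would need to travel about their width, but our 100 nm film drains into the substrate, limiting spreading to roughly the film thickness. We get softened edges, with 300 nm patches surviving.

Heat becomes expansion, which drives the cantilever. Here a softer patch could shift the contact resonance and fake contrast, but the phase lock follows that shift. At 5 μm/s we spend about 60 ms, or 11,000 pulses, crossing a patch, ample for tracking and averaging noise. Differences in damping and expansion remain uncorrected. They would have to rival a large absorption difference to hide it, which is unlikely within one polymer film, although they can alter its apparent size.

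So we should see brighter patches roughly 300 nm across at 1120 cm⁻¹, marking the gauche-rich regions in the power-normalized maps. Brightness gives us relative enrichment rather than an absolute gauche fraction, and a ratio to a conformation-insensitive band would tighten that comparison.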